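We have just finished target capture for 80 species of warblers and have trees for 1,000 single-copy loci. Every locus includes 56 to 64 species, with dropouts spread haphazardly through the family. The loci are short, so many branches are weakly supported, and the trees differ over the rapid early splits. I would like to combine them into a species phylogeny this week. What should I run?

Use hybrid weighted ASTRAL. It can lose its lead over ASTRAL-III when scattered absences approach 80% per gene. In that situation you would run Asteroid and unweighted ASTER together with ASTRAL-III, which also struggles at extreme sparsity. Loci limited to certain clades would favor support-weighted ASTRID. Your loci lack just 20–30% of species, haphazardly, which is comfortably within the range where weighting helps. Leave the weak branches in, compute aBayes supports, transform each with (3s − 1)/2, and run the analysis as normal.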